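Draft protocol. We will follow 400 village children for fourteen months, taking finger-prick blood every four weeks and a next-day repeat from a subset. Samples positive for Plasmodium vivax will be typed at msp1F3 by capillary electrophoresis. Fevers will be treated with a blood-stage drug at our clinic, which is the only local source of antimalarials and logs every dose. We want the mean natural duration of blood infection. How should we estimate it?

Comments. Unrecorded treatment is the usual worry, but the clinic log lets you allow for every dose and its prophylactic period.

The harder problem is that two different histories can leave the same record. When observations can't separate something that persisted from something that stopped and returned, a model's assumptions make the choice. It can lean the same way in every subject, so the errors needn't cancel.

Here a relapse from the liver can carry the original msp1F3 allele, so one 90-day infection can pass for three 30-day episodes. Ambiguity alone doesn't give the direction of error, but single-locus models with constant relapse and detection rates are known to favour splitting. You would probably conclude that infections both clear and relapse sooner than they do.

Fit hidden infection histories, but expect that the true mean may be much longer than the fitted one.

1. Model acquisition, detection, Weibull durations, relapse and liver clearance by MCMC, allowing for treatment.
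2. Base the detectability prior on the next-day repeats, starting near 0.5.
3. Simulate your schedule across shapes, detectabilities, relapse rates and durations up to several times your estimate.
4. Refit with unchanged priors, and keep as plausible every true duration that yields an estimate like yours.
5. Unless long durations are recovered, report a probable lower bound, and warn that time to relapse is probably too short as well.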